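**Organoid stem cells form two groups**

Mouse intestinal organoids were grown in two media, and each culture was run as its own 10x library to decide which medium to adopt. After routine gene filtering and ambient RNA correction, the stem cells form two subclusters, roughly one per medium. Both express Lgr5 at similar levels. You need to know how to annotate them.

**Possible cause:** A few genes may differ throughout one library. In mouse data, watch for Cmss1 and Cdk8. Routine filters pass them as normal protein-coding genes, and ambient correction can leave the difference intact.

**Check:** Stem cell markers alone cannot reveal this, so return to the full dataset. Compare the libraries separately in stem cells, enterocytes, goblet cells and Paneth cells. List the genes that change more than twofold, in the same direction, in every population. A short, functionally unrelated list suggests an artifact. Keep any coordinated pathway, since a medium can affect all cells.

**Fix:** Drop Cmss1, Cdk8, Gm42418, Malat1 and the reviewed suspects from the variable features without deleting their counts. Repeat scaling, PCA and clustering, then compare loadings, markers and library mixing with the original. If the groups merge, annotate one population. If they persist with coherent markers, they may be real states.

**Limits:** These genes are suspected on observational grounds and are harmless in some datasets. Confirm a medium effect with replicate libraries.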